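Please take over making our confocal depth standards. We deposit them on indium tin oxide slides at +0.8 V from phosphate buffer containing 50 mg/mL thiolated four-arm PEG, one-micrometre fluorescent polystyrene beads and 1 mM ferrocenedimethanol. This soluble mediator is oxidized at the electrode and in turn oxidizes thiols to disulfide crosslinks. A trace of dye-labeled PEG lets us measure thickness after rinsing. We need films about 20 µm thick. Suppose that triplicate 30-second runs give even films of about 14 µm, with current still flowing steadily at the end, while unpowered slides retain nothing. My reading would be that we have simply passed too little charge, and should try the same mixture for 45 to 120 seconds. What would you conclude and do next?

I have 14 µm after 30 seconds and need 20, so I want to know whether anything would stop this film from growing. An insulating deposit would, but a gel formed from 5% PEG is mostly water, and a small mediator should pass through it readily. The steady current fits that. Current alone does not prove growth, since oxidized mediator could escape into solution, but there it meets fresh thiols, which is where I want the reaction.

Could the mediator be spent inside the existing film? Remaining thiols will consume some, but as they become disulfides, more oxidant should reach the outer edge. That would slow growth without imposing a ceiling just above 14 µm. A small molecule diffuses well over 100 µm in 30 seconds, so the extra distance is modest. I also know ferrocenium to be a mild oxidant, which makes destruction of the disulfides unlikely during a slightly longer run.

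The beads are hydrophobic and probably charged, so they might absorb some mediator or drift in the field. However, this ferrocene is fairly water soluble, the current shows no sign of its running out, and the buffer keeps the bulk field small. Settling is negligible too, because one-micrometre polystyrene sinks only about two micrometres a minute in water, and more slowly in PEG solution.

Could the thickness be misleading? Ferrocene species can quench dyes, but the measurement follows a rinse that should remove them. The bare unpowered slides argue against simple adsorption or air oxidation as the source of the film, and swelling during rinsing is already included in the 14 µm.

None of these objections holds up, so I am fairly confident that too little charge is the right reading. Linear growth would reach 20 µm at about 43 seconds, and square-root growth at about 61. I will keep the mixture and potential unchanged, run triplicates at 45, 60, 90 and 120 seconds, and interpolate the production time from the rinsed thicknesses. I expect it to be near one minute.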